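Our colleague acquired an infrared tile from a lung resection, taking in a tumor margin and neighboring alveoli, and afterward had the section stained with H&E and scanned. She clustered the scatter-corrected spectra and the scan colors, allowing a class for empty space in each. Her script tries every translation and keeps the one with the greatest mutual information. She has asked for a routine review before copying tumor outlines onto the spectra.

Accepting this placement could attach outlines from the wrong part of the lung. Mutual information (MI) counts tumor consistently lying over an airspace as agreement, so ragged, glass-rich regions can outrank the correct one. Her empty-space class cannot prevent this, because nothing tells the score that the two empty classes belong together.

She should first rebuild the masks. Infrared background should come from thresholding raw integrated absorbance, as correction makes holes appear to absorb. Stain background is whatever looks nearly white once the glass color is subtracted in optical density. Only the foreground needs reclustering.

The essential change is to rank translations by restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25. MI still covers every class, m is the proportion of pixels where the masks disagree, and b is the proportion where both show background. All logarithms share a base, and the last term vanishes at b = 0. Pairings among tissue clusters remain unpenalized.

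Before transferring outlines, she should see aligned alveolar walls, a small m, and a location that withstands changes in α and cluster counts.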